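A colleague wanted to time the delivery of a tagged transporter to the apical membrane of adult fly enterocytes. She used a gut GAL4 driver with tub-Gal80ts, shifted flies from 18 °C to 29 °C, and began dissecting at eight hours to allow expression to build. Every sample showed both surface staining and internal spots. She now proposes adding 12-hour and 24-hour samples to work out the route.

Review: Sample earlier, because continued induction keeps mixing new protein with old. Two hours without Gal80ts repression can already label isolated cells, with the protein still in perinuclear endoplasmic reticulum. Pulse for two hours, dissect one group, and chase the others at 18 °C, sampling hourly. Search whole cell depths at high magnification for scattered positives, and identify the starting puncta with Calnexin. The precedent is qualitative and comes from wing disc Notch, so test the timing in gut, extending the pulse if it stays blank and trimming it if positive cells adjoin.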